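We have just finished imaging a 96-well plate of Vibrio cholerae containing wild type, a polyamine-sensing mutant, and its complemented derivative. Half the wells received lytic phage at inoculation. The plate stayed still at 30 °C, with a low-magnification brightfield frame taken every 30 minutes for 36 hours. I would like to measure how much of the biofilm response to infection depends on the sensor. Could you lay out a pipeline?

Dark objects arise in these images wherever cells pack together and scatter light, whether or not matrix holds them. Wild type builds compact colonies, but after lysis, matrix-poor strains can collect into much larger masses, perhaps pushed together by released polymers. Counting both could erase or even reverse your mutant's defect.

1. Start with the essential control. Repeat the plate with a strain deleted for required vps synthesis genes, infected and uninfected, for all 36 hours. Its infected wells define what to exclude. Neither blanks nor your sensing mutant can do that.

2. Generate masks by inversion, local contrast normalization, Gaussian blurring, one constant threshold, and median filtering, in that order.

3. Plot connected-component areas through time for the infected deletion strain and wild type, reserving some wells for validation. The false objects may well be the largest.

4. Place an area ceiling above mature wild-type colonies and below the control's masses. Derive it from your own images and enforce it across all strains and treatments.

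5. For each frame, add up inverted pixel intensities in the accepted objects. Present the excluded masses separately, because aggregation is a real behavior too.

6. Open the reserved wells. Require almost no signal from the infected matrix-null strain, with no loss of merged wild-type colonies or small mutant ones. Shift the ceiling modestly both ways to see that your answer is stable before finalizing it.

7. Compare wild type, mutant, and complement using a matrix gene reporter or stain. You tuned the filter against mutant-like objects, so the defect needs independent support.

Size filtering works only for discrete biofilms smaller than the aggregates. With confluence or overlapping sizes, switch to matrix labeling. Should true communities be very large, also replace local normalization by fitting a Gaussian mixture to intensities and subtracting the lowest mean before fixed thresholding. Support for the filter is limited to one host and phage pair, so let your control decide whether it is needed.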